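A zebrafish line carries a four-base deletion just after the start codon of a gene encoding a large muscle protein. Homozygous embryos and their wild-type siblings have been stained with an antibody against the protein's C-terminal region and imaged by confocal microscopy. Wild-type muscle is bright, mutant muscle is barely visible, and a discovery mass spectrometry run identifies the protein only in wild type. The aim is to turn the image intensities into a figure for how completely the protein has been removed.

The intensity in an unsaturated image is the sum of background and specific binding. Background, B, comes from the detector, autofluorescence and off-target antibody. Specific signal is approximately proportional to the amount of protein.

1. Let S be the specific signal in normal muscle. The wild-type mean is then W = B + S.

2. Let f be the fraction of protein remaining in the mutant. Provided that the product retains the epitope, M = B + fS.

3. Consider whether f must be zero. An early frameshift can leave a stable mRNA that is still translated, probably from a later in-frame ATG, even one behind many out-of-frame ATGs. That product would keep its C terminus. Discovery mass spectrometry can miss scarce protein entirely, so f remains unknown.

4. Using the mutant as the blank gives W − M = (1 − f)S. This sets the mutant to zero by assumption and takes fS of real signal from every sample. Two equations cannot determine three unknowns, so a third measurement is essential.

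5. Obtain it from an independent line with the gene deleted. Check the locus for rearrangements and confirm by qRT-PCR that the transcript is absent. Stained and imaged alongside the other two, this null gives N = B.

6. Subtraction now gives M − N = fS and W − N = S. Dividing yields **f = (M − N)/(W − N)**, and the fraction removed is 1 − f.

Allow for f being as high as about 0.1. That guide comes from a single protein in mammals, so this gene may leak more or not at all. If M and N are indistinguishable across replicates, the faint signal can be treated as background.

Without a null, subtract only independently measured background, such as a no-primary control. That control misses off-target binding by the primary antibody, so report the remainder as possible residual protein.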